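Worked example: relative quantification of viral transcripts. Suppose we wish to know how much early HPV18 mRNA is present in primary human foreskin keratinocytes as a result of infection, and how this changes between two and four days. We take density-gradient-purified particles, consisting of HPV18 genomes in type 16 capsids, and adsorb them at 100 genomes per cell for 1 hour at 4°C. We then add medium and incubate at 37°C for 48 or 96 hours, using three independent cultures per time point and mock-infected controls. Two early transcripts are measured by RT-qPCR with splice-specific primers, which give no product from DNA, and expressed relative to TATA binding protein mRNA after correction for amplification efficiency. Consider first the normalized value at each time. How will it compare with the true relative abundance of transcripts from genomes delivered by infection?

Let's put the amounts on the board. An 8 kb genome weighs roughly 9 × 10⁻¹⁸ g, so 100 genomes per cell across an illustrative 100,000 cells is about 0.1 ng of viral DNA.

Could unpackaged DNA in that inoculum produce transcripts? Splice-specific primers would not distinguish them from those made after infection, so we need to compare the two routes. Gradient purification removes most free DNA, but let's generously leave 10%. That gives us about 10 pg, with no transfection reagent, whereas deliberate transfection uses roughly 100,000 times more plus a carrier. If we allow one naked molecule in 10,000 to reach a nucleus intact, we get 0.001 per cell. If just 1% of packaged genomes arrive, we get about one per cell. These efficiencies are rough, but free DNA would have to perform around a hundred times better even to contribute a tenth of the signal. We can set it aside.

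Could spliced RNA from the producer cells carry over? It would have to survive lysis, purification and two days in culture in amounts rivalling ongoing transcription. Any traces should be minor by then.

Now we check timing. HPV entry is slow and asynchronous, and nuclear delivery requires mitosis, but 48 hours allows dividing keratinocytes roughly one or two cycles. Incomplete entry lowers the amount of mRNA actually present, so it does not bias our measurement of it. Likewise, TBP is a reasonable reference in comparably growing cultures, and we have corrected for amplification efficiency.

We should therefore expect the normalised value at each time to track the true relative abundance of transcripts from capsid-delivered genomes, within ordinary RT-qPCR error, with mocks giving no specific signal. Each value is a culture-wide average relative to TBP, and the 96-to-48-hour ratio for each transcript fairly measures how its abundance changes.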